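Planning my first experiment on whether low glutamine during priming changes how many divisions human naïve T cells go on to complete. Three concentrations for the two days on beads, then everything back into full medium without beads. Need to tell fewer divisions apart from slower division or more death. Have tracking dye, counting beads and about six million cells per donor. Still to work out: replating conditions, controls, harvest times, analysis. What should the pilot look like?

I'd run a counted time course, since one harvest can't separate these outcomes. Replate with IL-2 plus blockers, because IL-2 alone prolongs division and blockade alone leaves too few survivors.

1. Label, then prime 1.5 million cells per concentration with 1:1 beads and 100 U/mL IL-2 in 2, 0.2 or 0.05 mM glutamine, using glutamine-free RPMI and dialysed serum.
2. At 48 hours, remove beads, wash twice and replate 20,000 live cells per round-bottom well in 200 µL full medium with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab (anti-CD25) and 31.6 U/mL IL-2.
3. Include unstimulated cells in IL-7, unlabelled stimulated cells and a beads-retained control. Add medium-only wells to reveal effects of the cells' own IL-2. The doses may need adjusting after low glutamine, so check against blockers alone that IL-2 improves survival, and lower it if division rises.
4. Count triplicates with viability dye at washout and daily through day eight.
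5. Divide each generation's count by 2^generation, then plot the corrected total and mean division number.

I'd read a lower plateau as fewer divisions, the same plateau reached later as slower or delayed division, and a faster-falling total as more death.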